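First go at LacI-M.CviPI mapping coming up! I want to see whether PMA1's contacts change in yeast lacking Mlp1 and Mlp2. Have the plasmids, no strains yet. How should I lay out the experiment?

I'd build one LacO-tagged PMA1 strain and derive everything from it, so the viewpoint is identical across genotypes. The core comparison is wild type versus mlp1Δ mlp2Δ, each expressing LacI-M.CviPI with and without the array. Each genotype needs its own no-array control because the enzyme favors open chromatin, which the deletions may alter. Add one no-enzyme sample for assay background, and save single mutants for follow-up.

Before cloning, look up Mlp1 binding around PMA1. An array within about 3 kb of a pore attachment site can miss most distant contacts, probably because tethered chromatin moves little, leaving few to lose in the mutant. As a starting point, insert it 7 to 9 kb from PMA1's attachment site, checking that no other Mlp1 peak is closer. If PMA1 has no peak nearby, stay close to the gene. Either way, avoid its long promoter and neighboring regulatory sequences. PMA1 is essential, so check growth and its mRNA afterward. Delete MLP1 and MLP2 sequentially, or cross and dissect if suitable mutants are available. Plan your markers first and add the methyltransferase last. LacO arrays shrink, so grow the plasmid in a recombination-deficient strain at 30°C and recheck the length in your final yeast. Freeze isolates early, since the double mutant can grow unevenly.

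Pilot the wild-type pair first. If your enzyme is inducible, try roughly 1, 2 and 4 hours, and choose the time giving the best methylation beside the array relative to the no-array control. For an IP readout, start with 1 µg of RNase-treated DNA sheared to 200 to 400 bp, and test two flanking and two distant sites by qPCR. Enzymatic methyl-seq or nanopore sequencing is better if you need absolute methylation levels.

Then grow three independent isolates of all four strains to an OD600 of about 0.5 in the same medium, processing one complete set per batch. That gives 12 IPs plus inputs, at around 5 to 10 million reads each. Call contacts against the matched control, then test directly whether that enrichment differs between genotypes. Check that local methylation and PMA1 expression are comparable before interpreting losses.

PMA1 lies only about 15 kb from CEN7, so offset away from the centromere if you can, and expect some pericentromeric partners from centromere clustering alone. Analyze those separately, since changes there may reflect general nuclear organization.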